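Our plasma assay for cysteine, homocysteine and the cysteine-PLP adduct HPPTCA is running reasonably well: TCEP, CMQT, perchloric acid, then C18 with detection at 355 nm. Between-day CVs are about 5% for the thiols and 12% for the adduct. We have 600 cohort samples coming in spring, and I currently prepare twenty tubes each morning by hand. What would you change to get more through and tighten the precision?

I would hold samples and calibrators for five hours at room temperature after adding the acid, and move to 96-well plates. Leftover CMQT labels HPPTCA slowly, probably as acid opens its ring, so the peak grows for about five hours and then holds for at least 48. Your thiol CVs are already respectable, so early injection is the likeliest cause of the adduct's 12%.

1. Confirm that timing first. Inject one pooled extract hourly and again the next day, and schedule all injections on the plateau. Random scatter there points to integration or low signal, so try a larger injection. If only separate preparations disagree, check pH, mixing and reaction time.

2. Keep your reagent ratios and use about 50 µL of plasma in polypropylene deep-well plates. Add reagents with an electronic multichannel in the same order and rhythm, and incubate at a controlled 25 °C. After the acid, seal and hold without chilling, neutralizing or removing CMQT. Then spin at 3,000 to 4,000 g for 20 minutes at 4 °C, transfer and seal.

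3. Prepare in the morning and inject overnight. At 15 minutes per injection, a full plate takes 24 hours, within the stable period. I would start with 40 samples, seven calibrators, a blank and duplicate QCs at three levels, finishing in 15 runs plus repeats.

4. Freeze single-use calibrators and QCs at -80 °C, checking adduct stability in storage. Reserve one CMQT batch and a spare column, prepare TCEP fresh, and protect PLP and adduct solutions from light. Keep unlabelled HPPTCA stock at 4 °C for at most four hours.

5. Add an internal standard before reduction, such as mercaptopropionylglycine if it resolves. It will correct volume errors, though not incomplete adduct labelling.

6. Standardize thawing, randomize study groups across plates, and keep each participant's samples together. Inject a plasma pool every ten samples.

Before spring, compare 30 to 40 plasmas in tubes and plates, both with the hold, and run QCs on five days, aiming for an adduct CV below 10%. If you lack a plate centrifuge, racked tubes and a repeating dispenser give much of the benefit. If the adduct never stabilizes, check temperature, acidity and CMQT excess, then use small staggered batches with identical holds.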